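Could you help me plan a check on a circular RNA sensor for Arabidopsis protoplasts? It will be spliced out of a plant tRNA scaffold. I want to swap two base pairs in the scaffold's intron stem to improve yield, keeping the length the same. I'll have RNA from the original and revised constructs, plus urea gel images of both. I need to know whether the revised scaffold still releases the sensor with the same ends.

Sequence across the ligation junction from both constructs, as that will show which ends were joined. Mobility can mislead: in a tagged fly leucine tRNA reporter, a helix mutation slows the circle while leaving its junction intact. This isn't established for plant scaffolds, and your swap might really move a cut, so check directly.

Write out the two expected circles. Reverse transcribe each sample and amplify with divergent primers, looking for products spaced by the circle's length as support for circularity. Sequence them and align each to its own precursor. Added exon bases or missing intron bases mean the ends have changed.

Should you see a doublet, don't extend a bulk read to both bands. Try sequencing each from its own gel slice. A match still leaves room for a nicked circle or carry-over.

If the junctions differ, map the new ends before using the revision. If they agree, your predicted lengths are equal, so log any shift as unexplained and proceed with no splice-site change detected.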